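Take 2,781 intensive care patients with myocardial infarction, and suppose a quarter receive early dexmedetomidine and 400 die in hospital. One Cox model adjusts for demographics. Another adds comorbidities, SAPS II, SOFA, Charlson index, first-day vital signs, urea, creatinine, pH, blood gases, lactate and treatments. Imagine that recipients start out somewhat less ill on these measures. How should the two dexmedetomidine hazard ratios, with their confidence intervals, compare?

We should expect the fully adjusted hazard ratio to be higher, so closer to 1 if the drug looks protective, with a slightly wider confidence interval. The demographic model credits dexmedetomidine with its recipients' better starting condition, and adjusting for severity removes the measured part of that advantage.

With 400 deaths and a quarter of patients exposed, we get a standard error of roughly 0.12 for the log hazard ratio. As an illustration, 0.60 (0.47–0.76) might become 0.75 (0.58–0.97), although whether the interval excludes 1 depends on the actual effect.

We might worry that SAPS II, SOFA and their component measurements overlap. That makes their individual coefficients imprecise, but leaves their combined adjustment stable. The dexmedetomidine estimate would suffer only if they together predicted treatment closely, which a modest imbalance doesn't suggest. If they explained 10–20% of the variation in treatment, our standard error would grow by roughly 5–12%. Our 400 deaths can also support a few dozen terms, so we can read the upward shift as the removal of measured confounding.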